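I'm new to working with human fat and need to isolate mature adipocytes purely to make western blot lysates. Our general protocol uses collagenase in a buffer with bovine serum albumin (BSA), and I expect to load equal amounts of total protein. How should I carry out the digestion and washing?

Skip the BSA at both stages. Even three extra washes can leave some behind, and it gets counted as your protein, shortchanging lanes that look fine. Some antibodies also show a false band near 60 kDa.

Use 0.05% collagenase I in Krebs-Ringer-phosphate, pH 7.4, for 45–60 minutes at 37°C. Filter at 250 µm, then wash three times with DPBS. Include 5 mM glucose and 50 µg/mL gentamicin throughout. Evidence that yield is preserved is thin, so check your first preparation for yield and intact cells before freezing it.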